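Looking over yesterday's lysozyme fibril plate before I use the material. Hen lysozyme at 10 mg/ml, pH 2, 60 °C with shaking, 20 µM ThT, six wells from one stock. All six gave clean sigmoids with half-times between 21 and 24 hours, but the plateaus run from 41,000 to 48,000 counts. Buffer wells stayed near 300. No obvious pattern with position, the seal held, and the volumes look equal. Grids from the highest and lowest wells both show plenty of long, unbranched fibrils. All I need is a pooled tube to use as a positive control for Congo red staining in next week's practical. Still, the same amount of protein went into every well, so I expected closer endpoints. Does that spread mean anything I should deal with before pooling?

No, go ahead and pool all six. Your plateaus are within about 8% of the midpoint, which is normal for ThT. The signal depends on how fibrils bundle, settle and bind dye, so equal amounts of protein rarely give identical counts. The tight half-times and the grids are better evidence, and both say the prep worked.

To get it ready for the practical:

- Pipette each well up and down before collecting, since fibrils settle and cling to plastic.
- Keep the pool at 4 °C in its pH 2 buffer, where it will easily last until next week. Avoid freezing, which can fragment and clump the fibrils.
- Remove the acid before staining, because Congo red turns blue at low pH. Spin a portion at about 16,000 g for 20 to 30 minutes, wash once and resuspend in PBS. This also removes soluble lysozyme and free ThT. If it pellets poorly, dilute it in PBS and spin again.

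Try one sample beforehand with the class's own reagents. For slides, dry about 10 µl into a fairly thick spot, stain, and look for apple-green birefringence between crossed polarisers. In solution, look for a red shift from about 490 nm with a shoulder near 540 nm, compared with dye alone.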